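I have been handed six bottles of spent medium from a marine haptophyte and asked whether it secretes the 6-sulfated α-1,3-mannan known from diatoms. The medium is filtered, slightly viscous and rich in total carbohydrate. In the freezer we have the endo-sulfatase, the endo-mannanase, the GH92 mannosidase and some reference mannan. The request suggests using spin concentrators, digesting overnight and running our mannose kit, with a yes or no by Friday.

Could I believe a no from that plan? I could not. Concentrators keep the other polymers too, and healthy enzymes can fail completely on diatom exudate until the mannan is enriched. Fucans might be responsible, but the evidence is thin and I will have to test whether haptophyte medium behaves similarly.

So anion exchange comes first. I will load 200 mL, collect NaCl steps including 1.35 and 2.5 M, and locate the mannose-rich fractions by acid hydrolysis, since this organism is new to me. After desalting, I will digest them with excess enzymes at pH 7.5 with 0.5 M NaCl and sea salts, beside a heat-inactivated control.

The kit is a second problem, because these enzymes release mostly mannose-6-sulfate. It would need an exo-acting sulfatase that I lack, so I will measure reducing sugars with PAHBAH.

If nothing appears, I will spike reference mannan into both the fraction and buffer. Matching gains let me write "not detected." A smaller gain in the fraction means "inconclusive" and more purification.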